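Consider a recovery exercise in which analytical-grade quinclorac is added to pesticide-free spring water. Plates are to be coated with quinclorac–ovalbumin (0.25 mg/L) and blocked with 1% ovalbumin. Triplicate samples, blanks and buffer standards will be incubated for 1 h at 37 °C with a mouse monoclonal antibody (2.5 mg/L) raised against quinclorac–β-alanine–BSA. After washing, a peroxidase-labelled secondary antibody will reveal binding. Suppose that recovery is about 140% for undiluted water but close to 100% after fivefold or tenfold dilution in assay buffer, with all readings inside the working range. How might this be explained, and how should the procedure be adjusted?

In this competitive assay, dissolved quinclorac keeps antibody from binding to the coated plate, so less colour is read as more herbicide. Anything else that weakens binding also raises the apparent concentration. Spring water can differ from the buffer standards in pH, ionic strength and dissolved minerals, all of which can have that effect.

Could the antibody be counting a related compound, such as quinmerac? That compound would have to be present, and here the water is pesticide-free and the only addition is analytical-grade quinclorac. A cross-reactant would also be diluted along with the analyte, so its contribution would tend to persist after correction for dilution. Instead, the excess disappears as the sample becomes more like the buffer.

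The 140% recovery is therefore a matrix effect. Tenfold dilution corrects it no better than fivefold and costs more sensitivity. Dilute the spring water fivefold in assay buffer, read it against the buffer standards, and multiply both the result and the assay's quantification limits by five.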